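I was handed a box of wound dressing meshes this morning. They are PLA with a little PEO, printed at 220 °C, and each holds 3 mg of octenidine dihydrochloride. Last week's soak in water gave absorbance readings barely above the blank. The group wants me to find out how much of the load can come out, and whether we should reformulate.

A release reading counts only dissolved drug, and printing this hot can leave octenidine barely soluble in water, though still antimicrobial. These meshes might give up most of their load in surfactant. Before reformulating, I will give some powder the same heat history and measure its solubility at 37 °C in 2 wt% Tween 20. Each mesh then goes into enough of that medium to dissolve at least 9 mg of heated drug, three times its load. Evidence for the effect is limited, so I will run water alongside. Tween will show what is releasable, probably more than a wound receives.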